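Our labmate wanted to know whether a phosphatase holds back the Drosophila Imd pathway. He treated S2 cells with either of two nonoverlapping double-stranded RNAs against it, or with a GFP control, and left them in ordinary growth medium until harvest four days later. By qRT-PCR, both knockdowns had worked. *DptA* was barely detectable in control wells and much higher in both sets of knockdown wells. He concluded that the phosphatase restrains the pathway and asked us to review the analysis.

Measuring Diptericin is the standard test of Imd activity, and its weakness is that it can miss extra activation when controls are already strongly induced. That matters in flies six hours after a heavy *Providencia rettgeri* injection, where *Attacin D* is the better primary readout. Infection can also bring in Toll signaling, which may mask a selective repressor at genes served by both pathways.

These cells, however, sat in plain medium with no immune stimulus. Control expression was near the bottom of its range, leaving *DptA* ample room to rise, and it did. His choice of transcript was right, and he has no reason to replace it.

He should finish in the ordinary way, normalizing to his reference gene and reporting 2^(−ΔΔCt) relative to the GFP wells. The fold change will be approximate because the baseline is so low. Agreement between the two RNAs supports his conclusion for resting cells. Experience with these reporters differs among labs, so a well depleted of a known repressor such as Pickle makes a sensible routine check.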